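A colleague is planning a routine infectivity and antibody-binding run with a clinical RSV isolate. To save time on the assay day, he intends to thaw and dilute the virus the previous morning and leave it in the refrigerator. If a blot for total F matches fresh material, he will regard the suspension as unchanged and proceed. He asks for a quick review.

Cut out the day's wait. Many clinical isolates lose infectivity when chilled, and in a sensitive one, a day at 4 °C destroys essentially all of it and more than halves the prefusion F signal. Total F stays constant, so his check would offer false reassurance.

When a sensitive isolate has to wait that long, 20 °C largely protects infectivity and partly protects prefusion F. His isolate's sensitivity is unknown and his delay is only a convenience, so he should thaw and dilute immediately before the assays.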